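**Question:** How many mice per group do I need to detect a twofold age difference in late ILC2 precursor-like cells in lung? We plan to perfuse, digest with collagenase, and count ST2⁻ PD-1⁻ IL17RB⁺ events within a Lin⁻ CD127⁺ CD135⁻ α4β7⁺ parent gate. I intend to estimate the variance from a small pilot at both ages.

**Best answer:** Your power calculation would rest on an all-or-nothing criterion borrowed from a different stage. Such criteria consistently drop real cases that depart from the model. In genome assembly, insisting that fragments match to their very ends rejects valid bridges across repeats, whose tips can carry sequence from another location.

Your α4β7 boundary may be rejecting valid cells too. You would get low, noisy counts, and an age difference in α4β7 brightness could pass for a difference in numbers. Extra mice wouldn't remove that bias.

In marrow, cells turn α4β7 down as they acquire IL17RB, but hold on to IL18Rα until after ST2 appears. The similar lung population is less firmly identified, so use your pilot to check. Count Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells without an α4β7 gate, with marrow alongside. Backgate at each age to see what the old boundary would remove, and confirm in a separate aliquot that the cells lack T-bet and RORγt. Then calculate group size from the variance of these counts.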